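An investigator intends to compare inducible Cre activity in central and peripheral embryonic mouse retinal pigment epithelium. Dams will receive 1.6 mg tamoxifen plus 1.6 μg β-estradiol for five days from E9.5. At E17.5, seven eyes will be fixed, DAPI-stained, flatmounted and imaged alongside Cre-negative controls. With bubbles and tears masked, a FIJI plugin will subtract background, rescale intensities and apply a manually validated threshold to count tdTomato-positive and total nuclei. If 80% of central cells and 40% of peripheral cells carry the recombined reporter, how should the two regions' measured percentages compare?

Following the label from recombination onward, your last dose falls around E13.5, leaving about four days for tdTomato to accumulate. Daughter cells inherit the reporter, and ordinary fixation preserves its fluorescence, so few recombined cells should be lost from view.

The next step converts cells into nuclei. Binucleate cells are common in central mouse RPE, but they arise mainly after birth, and they would bias the percentage only if binucleation tracked recombination. At E17.5, one nucleus per cell is a good approximation.

Finally, the threshold could merge neighbouring red objects, lose dim ones behind pigment, or include DAPI nuclei from adhering tissue. To erase your difference, it would have to miss half the central positives while keeping all the peripheral ones. You are scoring nuclei in a monolayer, with damage masked and a manually validated threshold, so errors of roughly a few percentage points are more plausible. Just make sure that validation covers both regions, since Cre-negative eyes reveal only false positives.

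You should measure close to 80% centrally and 40% peripherally, preserving the roughly twofold difference.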